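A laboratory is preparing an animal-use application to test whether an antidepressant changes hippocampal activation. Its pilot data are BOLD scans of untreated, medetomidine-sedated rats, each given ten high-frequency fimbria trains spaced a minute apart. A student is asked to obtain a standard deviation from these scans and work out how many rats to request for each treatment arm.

Sort the pilot sessions into prolonged and brief first hippocampal responses before estimating any variance.

Question 1. Why is the overall standard deviation misleading?

Answer. It blends two states. A prolonged first response, probably marking afterdischarges, goes with larger hippocampal responses even late in the session. The gap between states inflates the spread, and omitting the first train leaves that gap intact.

Question 2. How should the number be calculated?

Answer. Average trains five to ten per rat and find the within-class standard deviation, s. Detecting a difference d with 80% power at two-sided 5% significance takes roughly n = 16s²/d² rats per arm in that class. About half will fall into it, so request around 2n per arm, plus a margin for uneven splits.

Question 3. What could undermine this plan?

Answer. The one-half figure rests on limited evidence, so check it against the pilot. The antidepressant might also change which state rats enter, biasing within-class comparisons. Plan to report the state counts and an all-animal analysis as well.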